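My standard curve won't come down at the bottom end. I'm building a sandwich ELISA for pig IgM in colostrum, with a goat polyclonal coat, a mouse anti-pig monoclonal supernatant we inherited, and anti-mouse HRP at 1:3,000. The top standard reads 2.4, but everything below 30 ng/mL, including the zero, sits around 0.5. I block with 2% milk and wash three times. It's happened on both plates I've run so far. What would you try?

I'd first suspect the anti-mouse HRP binding your goat coat. Run zero-standard wells omitting the supernatant, the coat or both, and compare blockers on the same plate.

1. If background needs the coat but not the supernatant, use a goat-adsorbed conjugate or add 1 to 2% normal goat serum to its diluent. Try 1:10,000 too.

2. If it persists without the coat, suspect the milk, whose bovine immunoglobulins can cross-react, or inadequate blocking. Switch to 1% immunoglobulin-free BSA and wash five times with PBS containing 0.05% Tween.

3. If it needs both, the coat may be capturing bovine IgM from milk or culture serum. Change blocker and titrate the supernatant from 1:10 to 1:1,000. If that doesn't help, isotype the monoclonal. If it's an IgM, the coat might be binding it directly, which you can check by substituting an irrelevant mouse IgM.

Aim for a zero below 0.15. Failing that, detect with HRP-conjugated goat anti-pig IgM.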